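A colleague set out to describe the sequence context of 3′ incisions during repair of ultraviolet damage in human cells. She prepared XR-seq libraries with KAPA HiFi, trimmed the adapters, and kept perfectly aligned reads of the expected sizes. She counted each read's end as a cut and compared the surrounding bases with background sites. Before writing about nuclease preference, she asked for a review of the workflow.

The weak point is counting every read end as a cut. A fragment that never received its 3′ adapter can still amplify if the primer anneals to insert bases resembling the adapter's beginning. The trimmer strips those bases, leaving a perfectly aligned read that stops about three or more nucleotides early. The stripped bases then turn up in the genomic flank, looking like nuclease preference. She should revise the analysis as follows.

First, she should realign with mismatches allowed. Each length gets a score equal to its read count times its peak positional dipyrimidine frequency. Sharp drops in this score define the usable range, typically 22–30 nucleotides. Truncated reads also fall inside that range.

Next comes the decisive check. She should fetch the three reference bases after each 3′ end, on the read's strand, and calculate by length how often they equal the adapter's first three. Dividing by the product of the three background base frequencies gives the enrichment. An excess that peaks in short reads points to mispriming, although it cannot prove it for any single read. Without an excess, no filter is needed.

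If there is one, she should drop every matching read, whatever its length. Adding bases back would not recover the unknown true ends. Background sites need the same exclusion, or the loss of roughly 1–2% of genuine cuts will resemble biological avoidance. She should inspect two-base matches but generally keep them, since removing them costs many real reads for little gain. Any lingering adapter-like motif remains suspect.

Finally, for cyclobutane dimers, she should plot mismatch position by length in reads whose only mismatch is cytosine to thymine. Lesions belong mostly 4–10 nucleotides from the 3′ end, and an excess at 1–3 in short reads should diminish after filtering. This check does not work for 6–4 photoproducts.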